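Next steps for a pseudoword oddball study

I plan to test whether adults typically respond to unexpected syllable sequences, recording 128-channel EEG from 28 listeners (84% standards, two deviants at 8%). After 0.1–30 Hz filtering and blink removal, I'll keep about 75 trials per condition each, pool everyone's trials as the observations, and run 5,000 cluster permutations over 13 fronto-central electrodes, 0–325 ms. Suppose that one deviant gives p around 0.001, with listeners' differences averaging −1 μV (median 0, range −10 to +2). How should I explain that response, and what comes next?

That result would not show that adults typically respond. It suggests that a few listeners, through large responses or artefacts, are driving the average.

The median is zero, and the listener at −10 μV alone supplies over a third of the summed difference of −28 μV. Pooling trials treats thousands of observations as independent when you have only 28 people, so the p-value cannot support a population claim.

Instead, compute one difference wave per listener and run the cluster test by flipping signs across listeners. Plot individual effects, inspect the extreme recordings for artefacts, and check leave-one-out results. Then use within-listener tests and split-half reliability to estimate how many people really respond.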